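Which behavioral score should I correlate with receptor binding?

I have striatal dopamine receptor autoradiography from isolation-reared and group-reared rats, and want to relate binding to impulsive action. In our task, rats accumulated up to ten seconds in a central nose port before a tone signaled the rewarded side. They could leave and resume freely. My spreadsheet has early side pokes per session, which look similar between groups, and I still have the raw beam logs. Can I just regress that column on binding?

Rebuild the behavioral scores from the logs first. Your column records only early responses that were carried through to a side port. Rats also pull out, stop and go back, and these cheaper responses are typically several times as frequent. Leaving them out can hide a rearing effect, and a sparse, noisy count can weaken a correlation with binding.

1. Find each central exit before the tone. Call it a premature initiation if the rat returns quickly without a side visit, and a false alarm if it enters a side before the tone. Both are main outcomes.

2. With group and binding concealed, plot the time spent out of the port. Set a lower cutoff for sensor flicker and an upper one for disengagement. Verify them on video if possible, so that brief real withdrawals survive.

3. Exclude correction trials repeated after errors. For each rat and outcome, calculate rate = events / trials, allowing multiple events in a trial.

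4. Plot the rates against scheduled hold, and calculate them separately for short and long holds. Choose the split before any further group comparisons. Four seconds is a reasonable candidate. Long holds tax restraint most, and plentiful easy trials can wash out a difference.

5. Test rearing, hold category and their interaction, accounting for sex and repeated measures. Compare completed trials and mean reaction times to screen for learning, motivational or motor differences.

6. Now add binding and its interaction with hold category to each outcome's model. Keep rearing in, so that a group difference does not pose as an individual association. Check that a few rats do not drive the slopes.

Report both outcomes whatever they show, since initiations are not guaranteed to be more sensitive. They may also reflect hyperactivity, which needs its own measurement. For now, your spreadsheet suggests only that completed premature responses are similar.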